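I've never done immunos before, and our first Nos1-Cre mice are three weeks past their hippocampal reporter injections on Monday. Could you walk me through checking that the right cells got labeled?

Stain for nNOS and measure its overlap with the reporter. Three weeks is enough for typical AAV expression. Fix briefly in 1% paraformaldehyde, because the usual 4%, even as a perfusion, can mask nNOS and make correct labeling look leaky.

1. With a trained colleague, deeply anesthetize, decapitate and dissect. In a fume hood, immerse hippocampal blocks in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, at 4°C. Timing isn't settled, so pilot one, two and four hours, choosing the shortest that preserves morphology and reporter. The benefit may vary by antibody, so include a 4% block.
2. Wash promptly, sink the soft tissue in 30% sucrose, freeze, and cut 50 µm sections into PBS. Check one for reporter expression.
3. Block floating sections for an hour in PBS with 5% normal donkey serum and 0.3% Triton.
4. Incubate in a validated rabbit anti-nNOS, starting around 1:500 in block, for 24 to 48 hours at 4°C with rocking. Leave the primary off one section as a control.
5. Wash three times for ten minutes, then add donkey anti-rabbit Alexa 647 at 1:500 for two hours at room temperature, in darkness.
6. Wash again, add DAPI, and mount in antifade.
7. Take confocal stacks from three or four sections per mouse. In thin planes, count the fraction of reporter cells containing nNOS (specificity) and the reverse within the injection site (efficiency). Specificity is a lower bound, since some cells stain only in their processes.

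Expect mostly scattered interneurons. CA1 pyramidal cells also express nNOS and stain after light fixation, so labeling there isn't automatically wrong. An injected Cre-negative littermate tests for viral leak, and Nos1 RNAscope can settle ambiguous cells. Keep spare sections in cryoprotectant at -20°C so you can repeat the stain.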